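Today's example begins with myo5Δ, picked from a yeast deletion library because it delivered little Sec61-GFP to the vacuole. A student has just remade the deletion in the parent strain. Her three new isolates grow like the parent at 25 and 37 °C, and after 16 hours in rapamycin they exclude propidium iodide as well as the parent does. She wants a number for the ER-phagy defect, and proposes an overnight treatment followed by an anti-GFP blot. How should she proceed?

She should do just what she proposes. Let us see why that is safe.

Overnight follow-up goes wrong when a deletion ought to make cells sick, but the library copy has picked up suppressors during passage. You plan around that healthy strain, remake the knockout, and find that the new cells die in rapamycin. Expect this with severe actin-patch defects, such as loss of End3. Those call for acute depletion and an early readout.

Now look at which cells our student tested. They are new isolates, and they survive the full treatment. Her plan borrows nothing from the health of the library copy. Their survival also makes biological sense, because Myo3, the other type I myosin, is still there.

So she grows the parent and all three isolates, each carrying Sec61-GFP, to log phase. An atg40Δ strain makes a useful reference for defective ER-phagy. She collects an untreated sample, adds rapamycin to 200 ng/mL, and collects again at 16 hours. She extracts protein from equal amounts of cells and blots for GFP, keeping both bands within the linear range of detection.

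For each lane, she divides free GFP by the sum of free and fused GFP. She then divides that fraction by the value for treated wild type on the same blot. A result near one means normal degradation, and a result reproducibly below one across her isolates means a defect.

Finally, she asks whether the defect is selective, by measuring Pho8Δ60 activity or GFP-Atg8 cleavage in matching strains. If bulk autophagy is intact while cleavage of the ER reporter is reduced, she can rule out a general autophagy failure.

She has no reason to build a degron or shorten the treatment. ER reporters are degraded slowly, and living cells should be given the whole 16 hours.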